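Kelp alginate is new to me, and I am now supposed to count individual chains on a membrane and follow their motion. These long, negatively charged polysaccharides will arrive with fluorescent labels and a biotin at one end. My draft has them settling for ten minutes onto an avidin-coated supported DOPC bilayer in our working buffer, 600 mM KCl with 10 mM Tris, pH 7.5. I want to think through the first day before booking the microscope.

My concern comes from biotinylated actin, which coats avidin bilayers thickly within minutes at pH 7.5 in 50 mM KCl and hardly at all in 1 M. For actin, avidin takes 50 mM, native streptavidin takes 1 M, and neutravidin takes either. I don't know whether alginate at 600 mM is similarly affected, but if so, a good sample would give me blank fields.

I will set up two chambers at 50 mM and two at 600 mM, blocking one of each pair with free biotin after coating. Each gets ten minutes with alginate, a rinse in its own buffer and a count.

Plenty of chains at 600 mM with an empty control means I keep my draft. If only 50 mM passes, I will load there, exchange into 600 mM and recount, continuing if the chains remain.

My benchmate asks, "How much can you trust low-salt loading, and what if it lets you down?"

With alginate it is only a candidate until those counts are in. If every chamber is sparse, I will check the reagents and then try neutravidin. If chains wash away or cover the blocked controls, I will go straight to testing neutravidin.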